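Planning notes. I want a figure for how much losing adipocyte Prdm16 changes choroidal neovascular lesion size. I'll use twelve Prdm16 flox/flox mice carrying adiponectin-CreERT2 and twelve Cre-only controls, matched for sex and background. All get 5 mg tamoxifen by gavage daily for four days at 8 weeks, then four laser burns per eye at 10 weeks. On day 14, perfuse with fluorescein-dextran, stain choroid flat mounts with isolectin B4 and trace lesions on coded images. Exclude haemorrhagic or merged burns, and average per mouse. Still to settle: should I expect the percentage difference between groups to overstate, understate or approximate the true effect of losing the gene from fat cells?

I'll trace the effect from gene to measured area. Tamoxifen reaches fat and lingers there, and both groups share that exposure and the Cre. Could deletion also happen in the eye? To distort the figure, it would have to affect a substantial share of the endothelial, pigment epithelial or myeloid cells building the lesion, and Prdm16 would have to matter in them. Adiponectin-driven Cre is strongly adipocyte-selective, so I think that unlikely. Deletion in orbital fat still counts as loss from fat cells.

Could some fat escape? Unrecombined or newly formed adipocytes would dilute the effect, but this generous dose should recombine most white adipocytes, and two weeks allows existing protein to decay. Brown fat can respond less completely, so I'll check deletion by depot.

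At the lesion, dextran misses unperfused sprouts, but isolectin captures them, along with some macrophages. Discarding merged burns could remove the largest lesions and compress the difference. That would need frequent merging, which four well-spaced burns should avoid, and exclusion counts by genotype will show it.

I expect the percentage difference to approximate the true effect of adult adipocyte Prdm16 loss on day 14 lesion area. Any bias is probably a slight understatement, smaller than the sampling uncertainty with twelve mice per group.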